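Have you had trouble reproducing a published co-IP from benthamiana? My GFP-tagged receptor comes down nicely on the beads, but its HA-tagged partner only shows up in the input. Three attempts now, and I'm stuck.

I haven't done bench work myself, but my best bet is that the complex falls apart during extraction or washing. Match the paper's detergent and salt, or try 0.5% IGEPAL CA-630 in 50 mM Tris pH 7.5, 150 mM NaCl and 10% glycerol, with protease and phosphatase inhibitors. Bind for one to two hours at 4°C, then wash three times quickly with 0.1% detergent.

Next, the interaction may need a trigger. Many receptors recruit partners only after ligand binding, so infiltrate any known ligand about ten minutes before harvest. A tag could also block binding, so check that yours are on the same ends as the authors'. Finally, you may be missing a faint band, since often only a tiny fraction comes down. Load half the eluate and expose it with the input lanes covered.

To separate these in one run, compare your current and gentler conditions, with and without ligand, saving the first washes. Include a known partner if available, and an unrelated GFP-tagged membrane protein as the negative. If the known partner fails too, suspect the procedure.

If it's still blank, vacuum infiltrate 1% formaldehyde for ten minutes and quench with 125 mM glycine before extracting, or try split luciferase. Ask the authors for their plasmids and working protocol too.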